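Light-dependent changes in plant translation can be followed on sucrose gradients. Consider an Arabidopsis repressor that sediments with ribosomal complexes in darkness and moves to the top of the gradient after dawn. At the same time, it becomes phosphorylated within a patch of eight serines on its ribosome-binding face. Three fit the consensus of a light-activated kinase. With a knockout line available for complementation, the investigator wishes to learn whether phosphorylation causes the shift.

The patch lies on the binding face, so alanine substitutions can alter affinity as well as phosphorylation. Replacing all eight serines may let the repressor leave unaided, giving a normal gradient after dawn. Replacing only the main targets may preserve binding and expose a failure of release.

Partial mutants therefore belong in the first transformation. Prepare alanine versions of the consensus trio, overlapping pairs within it, the trio plus an adjacent serine, the other five, and all eight. Add a glutamate version of the trio. Using lines with similar expression, compare growth and gradients against wild type and knockout, and study the variant that stays most strongly bound. It should delay the rise in translation, whereas a successful mimic should not.

Next, assay the variants with purified kinase. If the eight-site protein accepts less phosphate yet leaves more readily than a subset mutant, test for weakened binding by salt extraction. Such masking has little precedent and its frequency is unknown. Redundant sites may still reveal themselves only when all eight are replaced.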